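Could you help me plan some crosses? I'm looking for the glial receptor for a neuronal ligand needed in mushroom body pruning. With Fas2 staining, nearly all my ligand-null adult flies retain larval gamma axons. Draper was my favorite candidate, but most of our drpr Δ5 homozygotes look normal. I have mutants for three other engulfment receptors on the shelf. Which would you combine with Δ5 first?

Hold those crosses and get a draper coding null. Although widely treated as null, Δ5 reduces transcription and leaves some protein, which can support pruning. Reports differ on which forms persist, so blot pupal brains from both alleles and wild type, confirming that the new allele lacks every isoform. Then score those three genotypes beside your ligand null for frequency and extent of retained axons. If the nulls match, your gap needs no second receptor. If the draper null is still milder, cross your candidates to it, since enhancement of Δ5 cannot distinguish shared from parallel pathways.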